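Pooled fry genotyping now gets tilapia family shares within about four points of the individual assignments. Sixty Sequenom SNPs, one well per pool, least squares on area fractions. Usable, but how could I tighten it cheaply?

My best bet is to correct each SNP for background and unequal allele signal, then run three or four independent PCRs per pool. The first reduces bias and the second averages out noise. Score each change against your individual assignments, ideally on pools you didn't use for tuning.

1. Calibrate from spectra you already have. For individuals and pools, subtract each peak's exported area uncertainty from its area, setting negatives to zero, before taking A/(A + B). This trims spurious signal from absent alleles. Clean panels may gain little, so check that homozygote clusters tighten and rare alleles survive in pools. Then map each SNP's BB, AB and AA means to 0, 0.5 and 1, interpolating pools between them and clamping at the ends. Use all three, because homozygotes can sit far from zero and one.

2. Replicate from the PCR onward, using 10 to 20 ng of DNA per well. Four wells halve the random assay error, whereas respotting only averages chip noise.

3. Weight the fit. Give noisy SNPs less say using inverse variances estimated across pools, and constrain shares to be nonnegative and sum to one. A SNP with consistently large residuals often means a wrong parental genotype or a null allele.

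4. Equalise the tissue. Larger fry contribute more DNA, so fast growing families look more numerous. Use similar fin punches, or pool by size class and combine the estimates by head count.

5. Check that the families are distinguishable. Those sharing a parent tend to trade shares in the fit. Simulate pools from the parental genotypes to find troublesome pairs, then add a few SNPs that separate them.

To see where the effort belongs, build two pools independently from the same assigned fry and run four wells of each. Scatter among wells calls for replication, a gap between pools points to tissue sampling, and a shared error suggests calibration, size bias or similar families.

If your individual assignments came from a different sample of fry, you may already be near the limit of that comparison. With 100 fry, a 20% share has a standard error of four points from sampling alone.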